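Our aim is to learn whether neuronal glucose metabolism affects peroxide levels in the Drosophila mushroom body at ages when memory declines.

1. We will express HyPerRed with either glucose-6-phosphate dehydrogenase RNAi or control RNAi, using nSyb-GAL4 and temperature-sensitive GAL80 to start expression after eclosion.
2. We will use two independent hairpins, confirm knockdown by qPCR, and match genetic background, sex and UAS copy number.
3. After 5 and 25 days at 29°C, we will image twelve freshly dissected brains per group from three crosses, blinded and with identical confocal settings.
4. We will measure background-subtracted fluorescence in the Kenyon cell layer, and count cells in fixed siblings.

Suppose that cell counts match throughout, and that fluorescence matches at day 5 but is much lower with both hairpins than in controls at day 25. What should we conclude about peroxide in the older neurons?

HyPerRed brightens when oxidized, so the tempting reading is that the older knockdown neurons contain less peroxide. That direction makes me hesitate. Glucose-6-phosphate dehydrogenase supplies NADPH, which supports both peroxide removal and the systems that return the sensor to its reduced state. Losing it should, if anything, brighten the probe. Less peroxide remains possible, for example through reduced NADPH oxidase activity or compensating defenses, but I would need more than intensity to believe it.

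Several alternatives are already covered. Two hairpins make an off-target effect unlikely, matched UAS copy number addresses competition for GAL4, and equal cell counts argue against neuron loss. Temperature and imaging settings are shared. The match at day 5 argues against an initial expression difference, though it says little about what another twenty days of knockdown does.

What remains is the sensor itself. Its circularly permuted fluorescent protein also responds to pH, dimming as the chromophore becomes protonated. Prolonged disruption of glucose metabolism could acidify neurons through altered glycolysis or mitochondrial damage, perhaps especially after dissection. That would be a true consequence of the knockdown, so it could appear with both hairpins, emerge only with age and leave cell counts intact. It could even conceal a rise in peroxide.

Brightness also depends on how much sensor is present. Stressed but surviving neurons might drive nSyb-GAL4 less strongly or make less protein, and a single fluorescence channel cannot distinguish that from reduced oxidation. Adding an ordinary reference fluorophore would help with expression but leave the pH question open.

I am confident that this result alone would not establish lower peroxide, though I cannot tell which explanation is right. Could the knockdown also have disabled the probe? We would be weakening the system that protects proteins from oxidation for 25 days, and HyPerRed is one of those proteins. There is a risk that it becomes damaged or degraded faster than in controls, leaving dim neurons even while peroxide rises. That too would appear late, with both hairpins and with normal cell counts.

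The direct test is to add peroxide to freshly dissected day 25 brains from each genotype, using day 5 brains to show what a healthy response looks like. A sensor that is dim because it is reduced should brighten strongly and reach about the same maximum as in controls. If it stays dim, then low peroxide cannot be assumed, whether the cause is damage, scarcity or acidity, and I would report those samples as unmeasurable.

For now, I would conclude nothing about peroxide in the older neurons. I would run that challenge and stain fixed siblings for 4-hydroxynonenal, so that we have a measure of oxidative damage even if the sensor has failed.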